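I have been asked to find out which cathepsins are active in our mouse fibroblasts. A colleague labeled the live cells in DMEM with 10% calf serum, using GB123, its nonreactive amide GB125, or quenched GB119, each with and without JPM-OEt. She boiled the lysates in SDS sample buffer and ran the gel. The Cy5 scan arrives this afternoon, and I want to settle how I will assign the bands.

My first instinct is that anything surviving boiling SDS must have reacted through the warhead, so GB125 should give an empty lane. But these cells were labeled in serum. Non-quenched Cy5 probes can label albumin without a warhead, and the signal stays through electrophoresis, for reasons that are unresolved.

So I should expect a strong band near 66 kDa with both GB123 and GB125, even after JPM-OEt. That alone will not mean she mixed up the tubes. With GB119 it should be faint, apparently because albumin leaves the quencher attached.

I will ask two questions of every band. Does JPM-OEt suppress it, showing that it needs protease activity? Is it missing with GB125, showing that it needs the warhead? Only bands passing both get scored, each in its own box, since lane totals would include albumin. I anticipate cathepsins B and L around 24–35 kDa with GB123, and mainly L with GB119.

The evidence for this pattern is qualitative and narrow. To check the upper band's source, I can run probe incubated with cell-free complete medium.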